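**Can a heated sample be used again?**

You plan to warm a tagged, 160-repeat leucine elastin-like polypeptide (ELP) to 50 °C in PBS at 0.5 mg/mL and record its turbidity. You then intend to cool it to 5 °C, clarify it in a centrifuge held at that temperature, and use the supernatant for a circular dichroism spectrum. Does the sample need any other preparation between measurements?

**When reuse causes trouble.** The concern is with short chains. A tagged leucine ELP with only 20 repeats can remain aggregated after heating and a few minutes at 5 °C, so a cold spin can remove the material you meant to measure. Reports on this differ from lab to lab, and anyone using such a construct should look for it in the pellet before throwing that away.

**What applies here.** Your chain has 160 repeats. Leucine ELPs of 80 and 160 repeats redissolve in PBS at this concentration when brought to 5 °C. Ordinary cooling is therefore enough, and there is no reason to add sonication or shorten the heating run.

**What to do.** Let the liquid itself reach 5 °C, since these long chains go back into solution only near that temperature. Chill the rotor and tubes beforehand, mix gently and spin as planned. Keep the supernatant cold, make the concentration measurement you would normally need for circular dichroism, and record the spectrum from the same sample.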